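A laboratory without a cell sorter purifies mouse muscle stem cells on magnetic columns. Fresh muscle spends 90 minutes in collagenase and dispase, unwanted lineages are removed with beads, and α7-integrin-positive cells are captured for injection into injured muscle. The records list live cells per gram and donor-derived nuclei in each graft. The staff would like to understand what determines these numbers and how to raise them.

Most people would first try gentler columns and colder buffers. To see why that falls short, write the outcome as a product:

Donor contribution ≈ cells released × fraction recovered × fraction surviving × progeny per survivor.

Column adjustments mainly affect the second term. Longer digestion raises the first, but dissociation activates p38 and JNK within 40 minutes, eroding survival and growth before any magnet is involved. Three rules follow.

First, since two kinases respond early, both must be blocked in advance. Harvest into 1 µM SB202190 with 0.25 µM SP600125, and wash in the same. Use 10 µM and 2.5 µM respectively for digestion, lysis, bead labelling, separation and collection.

Second, a cell already freed gains nothing from further warmth. At 20 minutes, decant the suspension into ice-cold buffer with the higher doses.

Third, the remaining tissue needs only enough time for adequate release, usually 20 more minutes in fresh enzymes and inhibitors.

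Whether brevity alone improves grafts is untested. Confirm the drugs' benefit on your columns by comparing viability with a DMSO-only preparation.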